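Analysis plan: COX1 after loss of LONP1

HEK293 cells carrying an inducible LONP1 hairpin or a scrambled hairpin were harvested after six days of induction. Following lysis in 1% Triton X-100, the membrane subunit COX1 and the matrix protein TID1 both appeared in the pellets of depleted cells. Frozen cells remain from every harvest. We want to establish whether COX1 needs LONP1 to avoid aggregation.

The customary analysis would score both pellet bands as aggregates, but a membrane subunit can pellet from Triton in easily dispersed material, even alongside resistant matrix aggregates. We will therefore sonicate half of each new lysate before centrifugation, beginning with eight 5-second pulses on ice, and compare pellet/(pellet + supernatant) between halves. TID1 must remain pelleted in depleted samples, with SOD2 and VDAC extracted. If excess COX1 also remains, aggregation is supported. If it moves into the supernatant, we will call it detergent-insoluble but sonication-sensitive.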